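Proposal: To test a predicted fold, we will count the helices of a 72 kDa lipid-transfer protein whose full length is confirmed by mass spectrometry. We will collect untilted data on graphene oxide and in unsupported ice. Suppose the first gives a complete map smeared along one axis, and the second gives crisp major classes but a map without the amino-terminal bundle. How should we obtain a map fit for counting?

Review: A truncated construct would be the natural suspect, but the mass measurement excludes it. Consider instead that the bundle's absence is a property of pooled images. Pooling lets the most frequent state drown out the others, however clean the result looks. Your major classes could thus mask molecules that retain the bundle. Writing off that dataset would leave you counting in a smeared map, where neighbouring helices can fuse and a correct prediction might be rejected.

I recommend first searching the unsupported data for an intact minority, whose views can complement the supported ones. Support for this is limited to one protein. From the entire particle stack, subtract the well-filled bundle-free classes, then run further rounds of 2D classification with a larger class count, in preference to sorting in 3D. Retain anything with both secondary structure and the bundle. If the orientation distributions are complementary, combine the intact sets, remove duplicates, refine, and check directional resolution before counting. As a fallback, include a pilot at 30–35° tilt, which weakens signal and may add views without resolving the helices.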